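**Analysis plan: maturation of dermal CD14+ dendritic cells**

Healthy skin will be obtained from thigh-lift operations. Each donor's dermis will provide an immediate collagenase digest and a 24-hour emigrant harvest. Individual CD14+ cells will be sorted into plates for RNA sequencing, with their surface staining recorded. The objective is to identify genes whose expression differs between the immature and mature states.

Only non-autofluorescent CD14+CD1c+ cells will be sorted for the primary contrast, using preparation-specific fluorescence-minus-one thresholds that retain dim positives. Counts will be summed by donor and preparation, then compared within donors. Pooling all CD14+ cells would misreport subset differences as maturation, because CD1c− macrophages are present in digests but rarely emigrate. Those macrophages will be sequenced separately to flag contamination among apparently declining genes. As outside findings are mixed, we will first verify that CD1c− cells remain in the spent dermis and do not acquire CD1c during a day's culture.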